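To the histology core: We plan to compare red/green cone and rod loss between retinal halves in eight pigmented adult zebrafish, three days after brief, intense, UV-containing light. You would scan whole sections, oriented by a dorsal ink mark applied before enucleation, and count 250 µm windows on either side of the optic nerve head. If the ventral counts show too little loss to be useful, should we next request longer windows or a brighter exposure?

Your ink mark takes care of the obvious worry, an eye embedded upside down. We would look instead at the use of one anatomical point to anchor samples that represent two halves. If that point is well away from the centre, samples on opposite sides of it can come largely from the same half.

In zebrafish the nerve lies in ventral retina. With this exposure, the rod and red/green cone lesions run dorsal to it while remaining mostly ventral of the midpoint. Your lower window can miss them, making the more extensively damaged half seem spared. Longer windows would keep the mislabelling, and brighter light would use more fish without correcting it.

Ask us to measure the same scans from the arc midpoint. We will trace from margin to margin, halve that length, and mark each subtype's lesion borders. For rods, we suggest a cutoff of at least 50% rhodopsin reduction relative to matching positions, so please include unlesioned eyes. You will receive dorsal and ventral extents as percentages of the half-arc, paired by fish. If you also want severity, we will place the counting windows at set distances from the midpoint.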